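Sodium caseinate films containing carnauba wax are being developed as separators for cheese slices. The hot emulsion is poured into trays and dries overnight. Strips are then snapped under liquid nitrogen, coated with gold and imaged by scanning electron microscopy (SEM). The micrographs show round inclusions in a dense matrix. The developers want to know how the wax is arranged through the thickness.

Start with how the film forms. While it is wet, wax has hours to move, so the final amount divides into three parts:

Total wax = top wax + interior wax + bottom wax.

Next consider how the image forms. A gold-coated fracture gives contrast mainly through relief. Globules leave bumps and sockets, but a wax-rich zone can meet a protein-rich zone without a visible step. The inclusions therefore show that the interior term exceeds zero, while leaving both other terms unknown.

Finding those terms requires contrast that follows composition. Dissolve Sudan III in the wax before emulsifying, cast as before, and view cross-sections by differential interference contrast microscopy at about 200×. A wax-free section helps exclude optical edge effects. Inspect both edges, because wax can collect underneath despite its buoyancy. Then search several fields on each face by SEM at 1000–2500× for crusts or irregular coatings.

Colored bands with internal globules mean partial stratification. Color throughout, with surfaces that agree, means dispersion. Evidence for missed layers is limited, so let these checks decide for caseinate.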